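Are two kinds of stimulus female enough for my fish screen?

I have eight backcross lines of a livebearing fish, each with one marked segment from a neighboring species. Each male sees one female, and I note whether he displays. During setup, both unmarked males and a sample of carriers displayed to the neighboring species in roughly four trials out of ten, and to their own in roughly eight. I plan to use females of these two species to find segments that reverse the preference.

Yes, those two will do. Hybrid stimulus females earn their place when the pure donor species is refused almost without exception, because a real effect of one segment can then be buried under the remaining rejection. Displays in four trials out of ten put your fish well clear of that floor. Assign half of each line to each species, compare the two display rates within the line by Fisher's exact test, and apply Holm correction over the eight lines. Follow up any line that favors the neighboring species.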